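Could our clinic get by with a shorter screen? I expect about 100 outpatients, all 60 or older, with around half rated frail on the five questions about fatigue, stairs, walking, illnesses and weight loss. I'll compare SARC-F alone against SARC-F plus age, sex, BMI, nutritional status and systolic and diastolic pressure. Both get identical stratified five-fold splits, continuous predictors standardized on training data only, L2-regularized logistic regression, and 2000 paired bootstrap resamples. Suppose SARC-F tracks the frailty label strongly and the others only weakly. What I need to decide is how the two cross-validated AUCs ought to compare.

Let's start with what AUC responds to: how often a frail patient is ranked above a non-frail one. With SARC-F alone, logistic regression simply preserves the score's ordering within each fold. The six extras help only if they fix more rankings than they spoil.

Suppose they carried no information at all. We would still estimate their coefficients from about 80 patients, 40 of them frail, and that noise would shuffle some correctly ordered pairs. L2 shrinkage limits the damage, so we might lose roughly 0.01 to 0.03. Weak real information would win back about that much.

Could the linear model be hiding something, such as frailty at both extremes of BMI? To change our answer, that pattern would have to be strong and independent of SARC-F. Nothing here suggests it is, and a flexible model would struggle to learn it from 80 people.

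What else could produce the strong signal? Both SARC-F and our frailty label ask about walking and stairs, so some agreement is built in. That flatters SARC-F as a measure of frailty generally, but both models contain it, and the comparison holds for this label.

So we should expect similar, high AUCs, with SARC-F alone level or slightly ahead and the paired interval probably spanning zero. If its upper limit excludes a gain the clinic would care about, say 0.05, we can reasonably drop the extras for this purpose. SARC-F itself has five items, though, so it is no shorter than asking the five frailty questions directly.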